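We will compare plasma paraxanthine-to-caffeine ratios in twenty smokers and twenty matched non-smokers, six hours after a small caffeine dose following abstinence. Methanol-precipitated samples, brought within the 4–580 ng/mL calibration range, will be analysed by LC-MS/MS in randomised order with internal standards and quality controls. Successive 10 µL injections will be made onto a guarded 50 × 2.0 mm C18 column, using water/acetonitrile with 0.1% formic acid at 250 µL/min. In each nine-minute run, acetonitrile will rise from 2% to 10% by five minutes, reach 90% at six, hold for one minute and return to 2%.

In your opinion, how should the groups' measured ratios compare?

Caffeine is converted to paraxanthine mainly by CYP1A2, which is induced by the polycyclic aromatic hydrocarbons in tobacco smoke. At six hours, smokers should therefore have less caffeine remaining and more paraxanthine relative to it.

One analytical concern is theophylline, which shares paraxanthine's mass and main fragment and may overlap with it on a short C18 column. The shallow opening gradient helps to separate them. Even with complete overlap, theophylline formed from caffeine amounts to only roughly a tenth of the paraxanthine, so it would raise both groups' ratios slightly without erasing the difference.

Another concern is the brief wash and re-equilibration. The final two minutes deliver 500 µL, roughly four to five column void volumes before allowing for system delay, and some phospholipids may persist into later injections. Retention could shift or ionisation could drift, but the fixed cycle should give repeatable starting conditions, internal standards compensate for much of the suppression, and randomisation prevents the remainder from tracking smoking status. Hiding the expected effect would require a group-specific bias of several tens of percent, which is implausible here.

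The smokers should show clearly higher measured paraxanthine-to-caffeine ratios, roughly 1.5 to 2 times those of the non-smokers, provided each concentration is corrected for any dilution. Individual values will overlap, and heavier smokers will tend to have the highest ratios.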